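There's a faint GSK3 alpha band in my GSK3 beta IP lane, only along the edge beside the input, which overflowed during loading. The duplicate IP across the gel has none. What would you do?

I'd call that spillover from the input. You saw the well overflow, the band sits only on the adjoining edge, and the duplicate is clean. Alpha that really came down in the IP, through either association or antibody cross-reactivity, should span the lane and appear in both samples.

Check that the duplicate recovered a similar amount of GSK3 beta and still shows no alpha at the exposure that reveals the edge band. If so, use the duplicate, note the overflow in your records and move on. There's no need to repeat the IP.

If you want a clean figure and have eluate left, I'd rerun it this way:

- Leave a lane containing only 1x sample buffer between the input and the IPs.
- Load about 1 to 2% input, and fill wells to no more than about two thirds.
- Load the input last, slowly, with a gel-loading tip, and start the run promptly.

If no eluate remains, show the clean duplicate with its controls, marking any splice between nonadjacent lanes, or use this layout on your next routine IP.

I'd only look further if a full-width band appeared on the rerun. In that case, check the IgG lane first, because heavy chain runs close to GSK3 alpha at about 51 kDa, and a conformation-specific secondary will usually remove it.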